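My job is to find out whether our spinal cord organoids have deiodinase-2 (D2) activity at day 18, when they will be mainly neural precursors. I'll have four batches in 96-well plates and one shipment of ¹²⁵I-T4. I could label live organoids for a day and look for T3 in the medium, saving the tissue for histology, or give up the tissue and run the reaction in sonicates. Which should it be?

The first option puts some biology between the event and my detector. When a signal relies on where a molecule ends up, plenty can be present while nothing shows. I remember that the copper pump ATP7A stains visibly when packed into a cell's Golgi compartment, but seems to vanish when the same amount is scattered.

My T3 would have to end up outside the organoid, intact. Otherwise I'd write "no D2" about tissue that has it. Cerebral organoids around day 20 give exactly that false negative, perhaps because precursors hold their T3. I don't know that spinal ones do, but an empty medium would leave me unable to tell.

Sonicates, then, with 10 nM unlabelled T3 to compete for any deiodinase-3 that would consume my product. I'll try 50–100 µg protein, 20 mM dithiothreitol and tracer in 1–2 nM T4, for 1–3 hours at 37°C. Then I'll extract each whole reaction with cold methanol and compare its T3 peak with a tissue-free blank.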